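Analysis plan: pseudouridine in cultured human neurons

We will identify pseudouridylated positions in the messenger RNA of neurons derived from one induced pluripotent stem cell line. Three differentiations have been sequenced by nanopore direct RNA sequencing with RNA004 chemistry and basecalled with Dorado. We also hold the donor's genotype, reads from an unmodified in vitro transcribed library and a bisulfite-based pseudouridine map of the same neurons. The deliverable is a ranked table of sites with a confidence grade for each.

U-to-C mismatch will neither qualify sites nor contribute to modified counts, because RNA004 often shows little of it at real pseudouridines. At non-variant positions with at least 20 classified, reference-matching reads, we will take Dorado's modified fraction and subtract the false-positive rate of the same centred 9-mer in the identically processed unmodified library. Sites scoring at least 20% will be ranked, and only those also supported by the bisulfite map will be graded high confidence. Because findings elsewhere are mixed, we will check priority sites using paired modified and unmodified oligonucleotides.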